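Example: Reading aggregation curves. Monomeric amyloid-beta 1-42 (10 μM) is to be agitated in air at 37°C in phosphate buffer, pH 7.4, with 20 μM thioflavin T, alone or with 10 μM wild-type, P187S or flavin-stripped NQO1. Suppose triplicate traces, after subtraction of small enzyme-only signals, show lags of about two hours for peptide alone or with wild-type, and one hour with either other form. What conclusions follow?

The ingredient I would examine first is the dye, since thioflavin T can light up on misfolded NQO1 as well as on amyloid-beta. Your enzyme-only signals are small, however, so enzyme aggregating independently cannot account for a rise an hour early. Peptide-induced enzyme aggregation could contribute, but it would have to be both rapid and bright to mimic the peptide's transition. Bound FAD also absorbs near the dye's excitation wavelength, but at 10 μM it removes only a modest fraction of the light, which changes the height of a curve and not its timing.

Air, shaking and the vessel walls come next. Could they oxidise or unfold the less stable enzymes and create seeds? There is no NAD(P)H to drive flavin redox cycling, and dissolved oxygen alone is unlikely to oxidise much protein within an hour at pH 7.4. Some unfolding at 37°C or at the air interface is more plausible, and a small dye signal does not exclude amorphous aggregates. But wild-type receives identical treatment, and a greater tendency to unfold is a real property of the mutant and flavin-free proteins. It would be a mechanism for their effect and would leave the comparison intact.

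Finally, flavin stripping can leave salt or denaturant behind, which could alter nucleation. Ordinary buffer exchange should reduce this to little beside the phosphate buffer, and carryover would not explain the same result with P187S, which was not stripped.

You can conclude that P187S and flavin-stripped NQO1 accelerate the onset of thioflavin-positive amyloid-beta aggregation under these conditions, roughly halving the lag, while equimolar wild-type has no detectable effect on it. Since P187S binds FAD poorly, the agreement supports flavin loss and the accompanying destabilisation as the shared cause. The traces do not show that wild-type is protective, whether soluble or aggregated enzyme is responsible, or that the same happens in the brain.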